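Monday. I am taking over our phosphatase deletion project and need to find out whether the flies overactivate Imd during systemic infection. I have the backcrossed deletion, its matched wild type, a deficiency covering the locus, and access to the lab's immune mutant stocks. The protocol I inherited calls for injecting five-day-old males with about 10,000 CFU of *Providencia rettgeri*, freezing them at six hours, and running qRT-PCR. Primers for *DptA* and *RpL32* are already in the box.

The choice of transcript matters most. At this dose and time, Diptericins can stay at wild-type levels despite the loss of a negative regulator, so the primers in the box could give me a complete false negative. Maximal induction is a plausible but unproven explanation.

1. I will make *Attacin D* (*AttD*) the primary readout, because it depends on Imd alone in this infection and can still rise. *DptA* will only confirm induction, and it need not agree.

2. I will add *Defensin*. With this bacterium it also receives Toll input, which can hide the loss of a repressor of Relish-only transcription, such as Pickle.

3. I will collect infected and unchallenged flies of the deletion, wild type and a *pirk* mutant on independent days. Support for *AttD* covers few regulators and challenges, and other labs' results are mixed, so *pirk* is my check that it works here.

4. For each sample, ΔCt is the target Ct minus the *RpL32* Ct. Subtracting the mean infected wild-type ΔCt gives ΔΔCt, and I will plot 2^(−ΔΔCt). The unchallenged groups will show whether any excess precedes infection.

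5. I will read *pirk* first. If a transcript does not exceed wild type there, a flat result in my deletion says little. I would then switch transcripts or lower the dose to look for a ceiling.

6. If the deletion raises both *AttD* and *Defensin*, that fits general restraint of the pathway. If it raises only *AttD*, that hints at selectivity for Relish-only transcription.

7. I will repeat any positive result over the deficiency, since a background mutation can alter a single antimicrobial peptide gene's response.

If we later change the stimulus, the pathway inputs may change too, even for *AttD*. I would then choose a transcript that loses induction in *Relish* flies and keeps it in *spätzle* flies.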